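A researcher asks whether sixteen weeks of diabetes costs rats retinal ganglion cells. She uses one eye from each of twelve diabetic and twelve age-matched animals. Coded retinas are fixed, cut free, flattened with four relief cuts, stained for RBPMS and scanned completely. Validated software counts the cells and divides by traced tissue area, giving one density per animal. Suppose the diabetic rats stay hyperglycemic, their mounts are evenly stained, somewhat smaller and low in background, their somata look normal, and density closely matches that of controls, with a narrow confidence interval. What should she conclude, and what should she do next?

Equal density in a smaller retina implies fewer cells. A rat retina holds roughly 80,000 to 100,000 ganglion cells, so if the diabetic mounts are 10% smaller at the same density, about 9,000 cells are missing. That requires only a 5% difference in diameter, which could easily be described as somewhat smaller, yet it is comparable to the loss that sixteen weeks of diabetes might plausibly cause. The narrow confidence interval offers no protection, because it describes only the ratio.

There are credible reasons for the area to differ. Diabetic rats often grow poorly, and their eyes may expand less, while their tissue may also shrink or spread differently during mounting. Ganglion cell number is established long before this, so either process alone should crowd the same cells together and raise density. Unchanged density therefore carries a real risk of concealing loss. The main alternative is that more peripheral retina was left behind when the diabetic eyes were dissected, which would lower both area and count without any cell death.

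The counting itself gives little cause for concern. What matters more is which tissue reached the slide. If the diabetic mounts lack some area, was that area typical of the rest? Probably not, because cutting a retina free tends to sacrifice its outer edge, and ganglion cells thin out steeply toward that edge. A trimmed mount is weighted toward the dense center, so a depleted retina could match a more complete control. Comparing totals would confuse discarded cells with dead ones, and scaling up by area would wrongly assume that the missing rim had average density.

She should therefore report that cell loss remains unresolved and reanalyze the existing scans over matching anatomy. She can draw a circle around each optic disc, using the largest radius that all mounts preserve, and divide the cells inside it by the tissue area inside it. Checking whether the margins are intact will help show whether shrinkage or poor growth is also involved. Lower density in diabetic animals within that circle would support loss, though the far periphery would remain untested.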